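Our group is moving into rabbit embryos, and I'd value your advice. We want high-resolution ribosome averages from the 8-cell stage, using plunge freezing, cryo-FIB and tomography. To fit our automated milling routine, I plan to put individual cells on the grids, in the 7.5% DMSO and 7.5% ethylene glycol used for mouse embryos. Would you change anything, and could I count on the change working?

Try 2.33% of each. Your recipe is meant for whole embryos, and isolated 6/8-cell mouse blastomeres need only about a third as much. They also give better contrast, possibly through the lower dose, although hardware and milling may be largely responsible.

No, you cannot count on it. The dose is unsettled for rabbit cells, as is the resolution gain for ribosomes.

Divide one batch between final doses of 2.33% and 7.5%. For the lower dose, use 3 minutes at 1.75% each in KSOM, followed by 3 at 2.33%. Scatter the cells on grids, blot for 6 seconds and plunge within roughly 10 minutes of starting dissociation. Mill several per dose identically, then match microscope, settings, thickness and defocus. Score ice and ribosome contrast blind, because good ice says nothing about excess. Also check for damage by comparing blastocyst formation in reaggregated cells and undissociated, zona-free embryos.

Should crystals appear at 2.33%, try 3.5%. With equal contrast, retain a dependable dose and improve milling and imaging. With vitreous, consistently clearer cells, switch to 2.33%.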